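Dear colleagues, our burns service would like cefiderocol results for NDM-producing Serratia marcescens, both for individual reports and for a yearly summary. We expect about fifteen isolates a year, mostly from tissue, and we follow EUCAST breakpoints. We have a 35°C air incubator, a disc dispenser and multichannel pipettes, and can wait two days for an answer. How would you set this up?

The important choice is whether to measure the quantity that defines the category or to infer it from something easier. Inference is fragile when specimens may be close to the defining limit and the easier reading depends on its materials. Errors can then reach beyond whatever margin of doubt the method declares.

Your dispenser makes discs the tempting choice. In NDM-producing Klebsiella, however, cefiderocol discs can show false resistance even below the area of technical uncertainty (ATU), probably because of marginal MICs, variation between brands and iron availability in agar. We can't say how far Serratia shares this, but it is reason to suspect that discs would rule the drug out for some patients unnecessarily. Running both methods side by side should show that, although your numbers would accumulate slowly.

With so few isolates, make microdilution your primary test. Use iron-depleted, cation-adjusted Mueller-Hinton broth, inoculate at 5 × 10⁵ CFU/mL, and incubate in air at 35 ± 1°C for 18 ± 2 hours. The MIC is the first well with only faint haze or a button under 1 mm, and ≤2 mg/L is susceptible, subject to your current table. If you ever screen with discs, keep every resistant or uncertain result out of both reports and summary until microdilution has decided it.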